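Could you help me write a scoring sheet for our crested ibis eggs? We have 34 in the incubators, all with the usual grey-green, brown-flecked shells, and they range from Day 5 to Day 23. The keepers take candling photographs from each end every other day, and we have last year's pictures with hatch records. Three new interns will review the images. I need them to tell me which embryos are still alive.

Build the sheet around the air cell. Write: "Find the bright space at the blunt end. A sharp, smooth border means ALIVE. A blurred border or vague cavity means NOT ALIVE. A poor picture is UNREADABLE. Missing vessels do not mean death."

The poultry rule would condemn healthy eggs. Ibis vessels only show from about two weeks and recede after three, flecking probably masks them, and blood rings may never be visible.

The border sharpens over Days 7–12, so treat blurring in your youngest eggs as inconclusive. Infertile eggs also lack a crisp border, but their pictures from Days 4–6 will show no growing, clearly edged shadow.

For doubtful eggs, turn to the pointed end. An evenly dark shadow with a distinct edge supports life. Disregard size alone, since rotting yolk casts a big shadow too.

Evidence for this cue is limited, so take age-matched references from last year's pictures and test the interns blind on the rest. Expect missed deaths and disagreements, and have an experienced keeper recandle every egg before removal.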